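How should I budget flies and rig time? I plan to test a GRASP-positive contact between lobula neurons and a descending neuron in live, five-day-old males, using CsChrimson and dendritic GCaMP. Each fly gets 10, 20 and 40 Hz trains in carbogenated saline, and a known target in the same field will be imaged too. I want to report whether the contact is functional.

Most people would worry about weak stimulation, but your known target will check that.

What affects the booking is that you are judging one input while all the cell's other inputs remain active. Inhibition from a surrounding circuit can cancel the whole detectable response to a working connection. Your descending neuron could thus stay flat at all three frequencies, and extra flies would only make you more confident in a false negative.

Budget for disinhibiting any silent preparation before calling the contact nonfunctional. After the saline recording, allow 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, then repeat the trains on the same dendrites with the drugs present. Leave time to try 300 µM picrotoxin in the mixture too.

These drugs release spontaneous activity, so book equally long sessions for no-retinal controls given the same treatment. Plan on 10-20 flies per group, average trials within each fly, and count only stimulus-locked responses that the controls lack.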